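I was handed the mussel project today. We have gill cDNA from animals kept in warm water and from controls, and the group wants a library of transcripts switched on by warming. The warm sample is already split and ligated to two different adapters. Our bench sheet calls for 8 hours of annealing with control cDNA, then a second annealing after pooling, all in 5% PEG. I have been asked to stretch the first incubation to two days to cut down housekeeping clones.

I need to think about what will be left to pair after two days. An abundant fragment's single-stranded concentration falls to about 1/(kt), with k the rate constant and t the time. That evens out abundances, but those same leftovers must then form the two-adapter duplexes that my PCR needs. Pooling two nearly stalled reactions does not concentrate anything. Past roughly 18 hours, I risk an empty lane, and I cannot rely on more cycles to fill it.

So the longer wait has to come with more crowding afterward. I will give the separate tubes 45 hours at 68 °C, pool them without melting, and take PEG to 15% for another 24 hours. The stock volume is V × (target − current)/(stock − target). With 10 µl pooled and 50% stock, that is 10 × 10/35, or about 2.9 µl.

These timings come from mammalian material, so I will also try 8 and 24 hours, running each duration with and without the addition. If I cannot add PEG, I will stay at 8 hours.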